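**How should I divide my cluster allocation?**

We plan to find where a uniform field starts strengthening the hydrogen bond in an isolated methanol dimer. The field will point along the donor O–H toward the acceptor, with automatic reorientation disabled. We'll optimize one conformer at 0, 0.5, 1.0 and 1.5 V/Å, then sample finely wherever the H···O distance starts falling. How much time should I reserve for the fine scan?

**Best answer**

The usual fear is that the program will rotate the molecule relative to the field, but you've switched that off.

I'm more concerned that one local measurement decides where you search for a change in the energy of the whole system. An outside influence can make two partners harder to separate while hardly moving their resting positions. A search guided by position then passes over the very change it was meant to find.

Your guide is H···O. In water and hydrogen fluoride dimers, the contact length plateaus up to about 2 V/Å, although binding clearly grows above 0.5 V/Å. For methanol that is only grounds for suspicion, but you could spend the fine scan at too high a field, or conclude that there is no onset. Plotting distance against binding energy at your four coarse points should settle it.

So budget for energies first, and report strength as D = E(donor) + E(acceptor) − E(dimer). Optimize each monomer in the same field as the dimer, dipole aligned, or its own stabilization will count as binding. Use CCSD(T) energies extrapolated to the basis set limit. Add the donor O–H red shift as support, remembering that in water it appears at 0.5 V/Å while binding marginally weakens. Time one complete field point, divide the allocation left after the coarse scan by that cost, and place those points where D begins to rise.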